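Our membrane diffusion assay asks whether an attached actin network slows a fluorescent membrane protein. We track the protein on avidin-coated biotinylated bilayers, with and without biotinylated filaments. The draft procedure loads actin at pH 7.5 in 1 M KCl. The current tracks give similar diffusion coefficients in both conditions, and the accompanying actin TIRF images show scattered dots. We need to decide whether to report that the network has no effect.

1. Withhold that conclusion, because there may be no network. High salt screens the attraction that brings actin to avidin, hindering biotin capture.
2. Reload at 50 mM KCl to restore it. If high salt is necessary, use neutravidin or native streptavidin, which capture well there.
3. Run a biotin-blocked control, because density cannot establish specificity. Choose neutravidin if many filaments remain.
4. Confirm dense, stationary lines in the tracking buffer, because these pairings have mainly qualitative support.
5. Remeasure diffusion, since only a verified network can test the question.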